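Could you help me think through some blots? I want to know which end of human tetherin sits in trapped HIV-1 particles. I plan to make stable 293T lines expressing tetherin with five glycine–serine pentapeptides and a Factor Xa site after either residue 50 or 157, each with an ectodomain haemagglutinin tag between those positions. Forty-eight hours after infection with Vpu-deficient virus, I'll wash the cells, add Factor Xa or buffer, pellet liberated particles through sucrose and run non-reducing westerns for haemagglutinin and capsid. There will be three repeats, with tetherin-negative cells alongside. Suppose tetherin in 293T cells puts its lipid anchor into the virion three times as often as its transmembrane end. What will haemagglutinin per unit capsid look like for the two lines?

The telling detail is where the tag sits relative to each cut. Cleavage after residue 50 leaves haemagglutinin (HA) attached to the lipid anchor, so it travels with the particle only when that anchor is in the virion. Cleavage after residue 157 leaves HA attached to the transmembrane end, reporting the opposite orientation.

Could these insertions stop tetherin from trapping normally? They would have to disrupt an anchor, dimerisation or the coiled coil. Your linkers flank the ectodomain, leaving both anchors and the cysteines at 53, 63 and 91 in place, and tetherin depends much more on this overall architecture than on its exact sequence. A modest loss of potency would mainly reduce particle yield, which dividing by capsid largely absorbs. An inactive construct would be obvious, because Factor Xa would release no more capsid than buffer does. I would expect both to work.

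**The residue 50 line should give roughly three times as much HA per unit capsid as the residue 157 line**, given comparable expression. About three quarters of the tethers leave their tag on the particle in the first line, against one quarter in the second.

Both fragments retain the cysteines, so they should run as disulphide-linked dimers, smeared by glycosylation and smaller than intact tetherin dimers. Buffer treatment should release little capsid or HA, and tetherin-negative cells should give no HA and no protease-dependent rise in capsid.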